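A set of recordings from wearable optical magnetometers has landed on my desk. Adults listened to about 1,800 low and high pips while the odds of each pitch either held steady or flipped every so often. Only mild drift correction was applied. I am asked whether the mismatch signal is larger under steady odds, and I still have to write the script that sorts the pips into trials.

I will require two matching pips before a trial, counting pitch changes as deviants and each run's third pip as a standard in both conditions. Insisting on the usual five would leave around 55 trials per cell. That can reveal the mismatch while missing its dependence on context, which is smaller and about twice as noisy. Two should roughly double my trials and lower the error by over a quarter. Since this advice comes from EEG, I will designate two as primary and check its estimate and interval against five.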